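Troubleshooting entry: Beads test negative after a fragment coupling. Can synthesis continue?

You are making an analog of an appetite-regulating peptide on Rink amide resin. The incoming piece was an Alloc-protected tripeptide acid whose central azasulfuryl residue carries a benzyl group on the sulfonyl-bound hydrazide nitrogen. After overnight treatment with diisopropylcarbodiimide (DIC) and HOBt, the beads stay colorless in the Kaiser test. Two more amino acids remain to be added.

Yes, continue after the routine mass check.

These couplings become troublesome when the sulfonyl-bound hydrazide nitrogen carries hydrogen, as in azasulfurylglycine. The activated fragment can then split and leave only its first residue on the beads, so that nitrogen needs temporary Fmoc protection. Yours already holds a benzyl group. Fragments substituted there couple directly, and extra protection has no role.

1. Cleave a few beads and confirm the expected mass by LC-MS, as you would after any fragment coupling.
2. Cap residual amines with acetic anhydride.
3. Take off Alloc with 0.2 equivalents of Pd(PPh3)4 and 7 equivalents of dimethylbarbituric acid in 3:2 dichloromethane/DMF. Give two treatments of 2 hours at room temperature.
4. Rinse with 0.5% sodium diethyldithiocarbamate. This clears residual palladium and matters for the couplings that follow.
5. Add the last two amino acids by your normal cycles.

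For later batches, keep the direct coupling, using 1.25 equivalents each of acid, DIC and HOBt in DMF for 18 hours.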